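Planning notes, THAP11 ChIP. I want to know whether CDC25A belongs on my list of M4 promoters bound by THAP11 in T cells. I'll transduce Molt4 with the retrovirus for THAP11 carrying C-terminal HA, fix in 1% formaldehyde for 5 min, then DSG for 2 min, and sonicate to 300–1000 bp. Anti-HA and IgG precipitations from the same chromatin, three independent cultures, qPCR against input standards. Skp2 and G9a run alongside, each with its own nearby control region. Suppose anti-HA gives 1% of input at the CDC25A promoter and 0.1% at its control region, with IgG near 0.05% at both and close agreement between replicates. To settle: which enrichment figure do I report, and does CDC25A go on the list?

ChIP recovers DNA crosslinked to the tagged protein, on top of a background of chromatin that sticks to beads and antibody. Expressing recovery as a percentage of input corrects for how much of each region went in and, with the standards, for primer efficiency. IgG shows general stickiness, while the nearby control region shows what the anti-HA precipitation itself recovers away from the site. That makes the control region the stricter baseline.

The promoter over its control region is 1/0.1, or 10-fold. Anti-HA over IgG at the promoter is 1/0.05, or 20-fold, but the control region is itself 2-fold over IgG, and dividing that out returns 10-fold.

Could the promoter simply be open, sticky chromatin that comes down with anything? If so, IgG should also recover more there, and it is equal at both regions. Long fragments reaching from the promoter into the control region could raise the 0.1%, but that would only make my figure conservative. Neither undermines a tenfold difference that repeats in three independent cultures.

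I'll report 10-fold enrichment over the nearby control region, calculated for each culture and given as a mean with its spread, with the percent-input values for anti-HA and IgG shown beside it. Skp2 and G9a get the same calculation against their own control regions. CDC25A goes on the list as a promoter bound by THAP11-HA in Molt4.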